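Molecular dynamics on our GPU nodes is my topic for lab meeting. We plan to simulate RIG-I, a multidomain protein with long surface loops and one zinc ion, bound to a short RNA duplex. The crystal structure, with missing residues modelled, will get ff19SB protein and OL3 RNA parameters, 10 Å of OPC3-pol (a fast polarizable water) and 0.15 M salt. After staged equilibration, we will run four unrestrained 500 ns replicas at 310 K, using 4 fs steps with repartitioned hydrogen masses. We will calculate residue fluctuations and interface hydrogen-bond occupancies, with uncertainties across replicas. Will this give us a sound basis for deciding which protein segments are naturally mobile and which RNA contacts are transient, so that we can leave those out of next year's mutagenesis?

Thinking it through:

Leaving residues out of mutagenesis makes false mobility the costly error, since an important contact could go untested. What might loosen this complex artificially? I doubt the time step would. Repartitioning slows the fastest hydrogen motions without changing the energy surface, so equilibrium fluctuations should be preserved, and OPC3-pol is designed to tolerate 4 fs steps.

Is the sampling adequate? Four 500 ns runs will miss slow domain rearrangements, but surface hydrogen bonds typically exchange within picoseconds to nanoseconds. Poorly converged loops, including modelled ones, should tend to disagree between replicas. That seems acceptable for a first ranking.

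Are the water and solute compatible, though? ff19SB is normally paired with ordinary OPC, and both it and OL3 use fixed charges that already include an average allowance for polarization. OPC3-pol adds a dipole that responds to the local field, with a stabilization proportional to that field squared. The gain is greatest beside phosphates and charged side chains. A lysine bound to a phosphate gets no equivalent gain, because neither partner can polarize, so the balance may tilt towards separating and hydrating them. At 310 K, thermal energy is about 0.6 kcal/mol, so an error of 1 kcal/mol shifts an equilibrium fivefold, turning 70% occupancy into roughly 30%. Across long loops, domain interfaces and an RNA backbone, such errors could unravel native structure. All four replicas would share the bias, so their agreement would offer no protection.

Would the box compound this? Ten ångströms of padding leaves about twenty between periodic images, against a screening length near eight at this salt concentration. That is tolerable while the complex stays compact, so I regard it as secondary.

I would not use the plan as written to exclude mutations. Artificial loosening from this water pairing is a substantial risk, although I am unsure of its size. I would run the production replicas in ordinary OPC, first checking in a pilot that the folded domains and crystallographic RNA contacts stay intact.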